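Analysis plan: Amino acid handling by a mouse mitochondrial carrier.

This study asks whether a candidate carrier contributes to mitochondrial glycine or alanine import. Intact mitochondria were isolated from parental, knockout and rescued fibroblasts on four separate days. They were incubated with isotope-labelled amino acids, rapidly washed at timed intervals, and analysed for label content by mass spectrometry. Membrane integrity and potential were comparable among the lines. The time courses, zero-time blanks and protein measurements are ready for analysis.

The primary outcome will be the initial uptake rate. For each amino acid and isolation, we will subtract the zero-time blank, normalize to mitochondrial protein and fit the linear portion of the time course. Rates will be compared among lines with isolation day as a blocking factor. We will report the knockout-versus-parental and rescue-versus-knockout differences with confidence intervals, applying Holm's correction to the tests.

We considered whether these particular amino acids call for additional controls. They do when a substrate is inferred from the melting of a detergent-purified carrier, because either can produce a nonspecific rise of about 0.5–1°C at 10 mM. Such hits must be compared across carriers with unrelated substrates. Our measurement is the entry of label into intact organelles and involves no thermal unfolding, so that source of error is absent and the standard comparison among cell lines is sufficient.

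Uptake that falls in the knockout and recovers on rescue will be interpreted as evidence that the carrier contributes to import of that amino acid.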